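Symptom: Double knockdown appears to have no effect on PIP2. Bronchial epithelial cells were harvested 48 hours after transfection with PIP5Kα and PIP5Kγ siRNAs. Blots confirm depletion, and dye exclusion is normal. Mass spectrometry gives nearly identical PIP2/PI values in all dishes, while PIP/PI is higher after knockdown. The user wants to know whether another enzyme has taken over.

PIP2/PI stays flat when both lipids fall together, and this knockdown can lower PI in living cells, also inflating PIP/PI. How often is unknown, so compare PI over its internal standard in equally seeded dishes, allowing for cell number. Consider compensation only if the confidence interval excludes a meaningful drop. Otherwise, normalize standard-corrected PIP2 to counts or protein. If that is too noisy, report the result as undetermined and run a 30-minute pan-PIP5K inhibitor titration, verifying PI again.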